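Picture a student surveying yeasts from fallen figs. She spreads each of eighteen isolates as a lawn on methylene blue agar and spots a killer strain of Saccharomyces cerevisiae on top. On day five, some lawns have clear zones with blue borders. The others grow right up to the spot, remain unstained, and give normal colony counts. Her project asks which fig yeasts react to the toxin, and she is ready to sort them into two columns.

Can she fill in the "no" column yet? She cannot, because her three measurements all ask whether cells died or stopped growing. A yeast can pass all three and later form a white, raised halo rich in elongated, living cells.

So she keeps her plates, and she uses the microscope. A pair known to form halos tells her how long to wait. Lacking one, she can look every two days for two weeks, although that schedule is untested. She suspends lawn from beside the spot in buffered saline, ring or no ring, and divides elongated cells by normal cells in a counting chamber, using one shape rule throughout. She does the same for distant lawn.

Now, starvation can stretch cells too. She therefore needs replicate plates carrying both the killer and its toxin-cured derivative, and she credits the toxin only if the change is missing beside the cured spot.

Few yeasts have been examined this way, so she may find nothing. Until she looks, her second column is headed "no killing detected; morphology not assessed."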